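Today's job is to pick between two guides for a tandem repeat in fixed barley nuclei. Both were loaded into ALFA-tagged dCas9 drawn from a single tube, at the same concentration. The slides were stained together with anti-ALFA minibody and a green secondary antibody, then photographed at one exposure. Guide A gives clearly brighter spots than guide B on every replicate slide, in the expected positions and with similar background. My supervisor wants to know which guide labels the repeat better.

The usual approach is to choose the guide with brighter spots, and its flaw is that antibody signal reflects tags per protein as well as the amount of protein bound. That matters when constructs differ. With these two antibody layers, brightness scales roughly with tag count from three to twelve, so six per end looks about twice as bright as three per end at equal binding. Twelve per end brings weaker staining and more haze, while short linkers change nothing measurable.

But both of my guides went into protein from one tube. Every complex has the same tags, so their number cannot explain the difference, and I can read the images in the ordinary way.

I will confirm that no spots are saturated, subtract nuclear background from spot intensity, and average the values for each slide. I will also look at a no-guide control for antibody artefacts. Provided those checks are clean, I will recommend guide A as the better label under these conditions. This decision needs no tag correction or new protein.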